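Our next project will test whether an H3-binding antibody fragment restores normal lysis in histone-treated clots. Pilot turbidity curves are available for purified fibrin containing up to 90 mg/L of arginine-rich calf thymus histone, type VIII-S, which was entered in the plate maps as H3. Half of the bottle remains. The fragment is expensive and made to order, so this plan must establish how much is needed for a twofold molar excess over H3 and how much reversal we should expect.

The order will wait until we know how much H3 the pilot contained. Type VIII-S is named for its amino acid content and is likely to be mostly H4 and H2 variants, with H3 a minor component. A fragment that neutralized every H3 molecule could therefore leave much of the pilot effect intact and wrongly be judged a failure.

1. We will relabel the pilot doses as mg/L of mixed core histones and attach the lot number. These curves cannot set an expected reversal for an H3-specific reagent.

2. We will obtain a new dose response with recombinant H3. This is the decisive step, because it supplies both the working dose and an effect that belongs to H3.

3. We will analyze the remaining powder by tryptic LC-MS/MS, pooling variants into families and counting each shared peptide once. A small H3 signal will not by itself prompt a repeat digest.

4. We will check the H3 mass fraction, f, by quantitative immunoblot against purified standards, since trypsin produces short H3 peptides that can escape detection. Evidence on this product's composition is limited to one laboratory, so our lot's values will govern.

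5. We will calculate H3 in µM as f × total mg/L ÷ 15.3. If f were 0.10, the top pilot dose would contain about 0.59 µM H3, against the 5.9 µM implied by the plate map.

6. We will size the order from the recombinant experiment. A working dose of 30.6 mg/L, for example, would be 2 µM H3 and require 4 µM fragment, or 4 nmol per mL of assay mixture.

7. We will judge reversal against matched histone-free clots. Similar turbidity curves for the powder and recombinant H3 will not count as evidence of identity, because the powder's effects on fibrin are inconsistent. Any claim about fiber thickness will require electron microscopy.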